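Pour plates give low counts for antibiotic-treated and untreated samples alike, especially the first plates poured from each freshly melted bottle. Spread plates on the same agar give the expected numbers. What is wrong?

Your agar is almost certainly too hot when you pour, and is killing cells. The first plates suffer most because the bottle is still cooling, while spread cells never meet molten agar.

Hold melted bottles in a 45 °C water bath, with the water above the agar level, for at least 30 minutes, or about an hour for large bottles. Check with a thermometer in a matching bottle heated alongside, since the glass can feel comfortable while the centre is hot. Swirl, pour about 15 mL beside the sample, and mix immediately.

To confirm, compare first and last pours with spread plates from one dilution. If all the pours remain low, check under magnification for tiny buried colonies and incubate another day. For antibiotic survivors I'd use spread plates anyway, because even 45 °C can harm injured cells.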